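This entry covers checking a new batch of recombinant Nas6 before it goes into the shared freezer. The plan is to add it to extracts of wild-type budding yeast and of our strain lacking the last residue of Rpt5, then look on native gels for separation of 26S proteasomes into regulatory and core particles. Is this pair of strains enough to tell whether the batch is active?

A one-residue deletion is the usual way to weaken an ATPase's HbYX tail, but it can leave a stabilizing tail looking unimportant. That happens with Rpt2, where exposing the effect can take removal of all three motif residues. Our tester is an Rpt5 mutant, for which one residue is enough, so the existing pair will serve.

1. Prepare both extracts in 50 mM Tris-HCl pH 7.5, 5 mM MgCl2, 10% glycerol and 1 mM ATP, which preserves 26S during handling.
2. Add 0, 0.1 or 1 μM Nas6. The untreated sample shows how many particles were already free.
3. Treat another aliquot with Rpn14 to check specificity. Hsm3 is unsuitable because it dissociates even wild type.
4. Give one aliquot ATPγS before Nas6, since this almost abolishes true Nas6-driven dissociation.
5. Immunoblot 4% native gels, because peptidase activity alone can understate assembly.
6. Release the batch if it separates the Rpt5 mutant's particles while wild type and both controls stay largely intact.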